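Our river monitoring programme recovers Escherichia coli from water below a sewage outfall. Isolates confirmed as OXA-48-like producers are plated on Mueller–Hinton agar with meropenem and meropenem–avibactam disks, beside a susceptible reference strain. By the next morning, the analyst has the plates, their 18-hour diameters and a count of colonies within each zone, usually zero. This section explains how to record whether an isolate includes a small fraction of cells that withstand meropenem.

Colonies within a zone grow from surviving cells, which in these producers may remain invisible overnight.

1. Photograph clear zones and log them as undetermined, because colonies may still emerge.
2. Continue incubating all plates at 37 °C to 40 hours in total, giving slow survivors time to show.
3. Repeat the run unless the reference zone stays clear, since drug decay could mislead you. Colonies absent from the combination zone suggest enzyme dependence.
4. Record E. coli colonies at either reading as positive, and zones clear at 40 hours as screen-negative. Confirm positives by population analysis profiling, because supporting evidence is sparse.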